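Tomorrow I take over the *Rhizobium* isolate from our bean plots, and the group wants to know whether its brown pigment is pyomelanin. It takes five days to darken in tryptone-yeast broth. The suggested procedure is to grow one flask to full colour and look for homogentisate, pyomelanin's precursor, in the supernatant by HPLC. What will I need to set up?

The only sample would come from fully dark broth. *Aeromonas media* WS, shaken in LB at 30°C, loses all detectable homogentisate by day two, a day before it finishes darkening. If my isolate does likewise, I would wrongly reject pyomelanin. I don't know its timing, so I will collect supernatant every 12 h, beginning while it is uncoloured, and immediately freeze each sample with a tenth volume of glacial acetic acid. I will try the first tinted sample and the last. If both are blank, I will confirm that added homogentisate survives my preparation, then run the rest.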